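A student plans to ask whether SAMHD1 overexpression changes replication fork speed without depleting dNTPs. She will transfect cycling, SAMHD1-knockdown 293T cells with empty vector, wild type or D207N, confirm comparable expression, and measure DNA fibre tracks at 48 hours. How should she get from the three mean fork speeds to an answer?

Most people would treat the mutant as a null and subtract. To see whether that is justified, consider what each culture contains.

1. Vector cells give a baseline speed, V.
2. Wild-type cells have extra protein and fewer dNTPs. In a simple additive description, W = V + P + D, where P is the effect of the protein without depletion and D is the effect that accompanies depletion.
3. A mutant that retains the protein's other effects gives M = V + P + d, where d comes from any depletion it causes.
4. Thus M − V = P + d, which isolates P only when d is zero.

That condition could not be assumed for D137A. Though reportedly defective in purified form, it pulls dNTPs partway towards wild-type levels when overexpressed in this system. The finding is not uniform between labs, so anyone using it should measure their own pools.

This student's mutant is D207N, which does not lower dNTPs in these cells. Hence d is zero and ordinary subtraction holds. She should keep her design and report M − V as the change in fork speed that occurs without depletion.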